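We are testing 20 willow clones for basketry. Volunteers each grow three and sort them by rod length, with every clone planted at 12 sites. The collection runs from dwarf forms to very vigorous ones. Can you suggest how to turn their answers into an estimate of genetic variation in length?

Twelve sites could leave your estimate too low. Estimate clone scores with a Thurstonian model, calculate their quasi-variances q, and run REML with random clones and weights 1/q. Inspect q first, because dwarfs and giants that rarely change position get huge values and scarcely contribute. This matters once genetic SD reaches roughly double residual SD, where you may need over 100 sites per clone; below that, about 30 usually suffice. If q shoots up at the extremes, plant more sites and keep those clones. These numbers come from crop simulations, so verify them by simulating your planting.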